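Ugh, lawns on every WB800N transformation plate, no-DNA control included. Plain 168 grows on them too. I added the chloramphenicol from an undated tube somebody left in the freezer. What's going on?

Your plates almost certainly have too little active chloramphenicol. Plain 168 should be stopped by 5 µg/mL, so the mystery tube is the prime suspect. Chloramphenicol keeps well in the freezer, so it may have been more dilute than you assumed, or something else entirely. A dilution slip or poor mixing comes next. A very heavy inoculum can also give background growth, though rarely a proper lawn.

Make a fresh stock from powder at 10 mg/mL in ethanol. Add 0.5 mL per litre of agar cooled to about 55 °C for 5 µg/mL, and swirl well before pouring. Date the tube and keep it at minus 20 °C.

Before using more competent cells, lightly streak 168, untransformed WB800N and a known resistant strain, if you have one, on an old plate, a new plate and plain LB. If 168 grows on the old plate but not the new, you've fixed the plates. If it grows on both, recheck the arithmetic and go back to a trusted frozen stock, since your culture may be mixed or mislabelled.

Pay particular attention to the WB800N streak. The original WB800 carries chloramphenicol resistance, whereas WB800N is the neomycin-resistant derivative meant for use with chloramphenicol vectors such as pHT01 and pHT43. If yours grows where 168 doesn't, you may have WB800, and you'll need a verified stock or a different marker.

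I'd discard the lawns and repeat the transformation, since any real transformants are buried. Give the cells 60 to 90 minutes of recovery at 37 °C, include the no-DNA control again, and allow up to two days for colonies.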